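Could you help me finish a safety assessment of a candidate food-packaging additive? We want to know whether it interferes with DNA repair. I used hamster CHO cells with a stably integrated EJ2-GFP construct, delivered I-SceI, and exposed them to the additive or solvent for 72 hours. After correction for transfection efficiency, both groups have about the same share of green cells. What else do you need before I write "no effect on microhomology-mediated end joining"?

First, repeat both exposures without I-SceI, keeping dose and timing identical. A chemical can make an integrated reporter fluoresce by itself, filling in the signal lost through inhibited repair. Your transfection correction cannot remove that. Nobody knows how common this is, so check directly.

If background holds steady, keep your conclusion. If it climbs appreciably against the I-SceI signal, mark the assay as confounded and remeasure at 24 hours with non-replicating reporter plasmids cut in vitro, normalizing each treatment to a transfection marker and parallel intact reporters. Reduced plasmid repair would support, without proving, chromosomal inhibition.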